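A legume physiologist might reasonably suppose that nitrate too dilute to prevent nodulation leaves nodules untreated. In fact, it can lower transcripts for leghemoglobin, their oxygen carrier. Controls fed this way have begun responding, and the effect of further nitrate is understated.

A stem-cell biologist might equally expect no germ-cell precursors without the growth factor BMP4 in the final medium. Some rhinoceros cells do best without it, possibly because an earlier exposure suffices. Both assumptions overlook an input that routine culture provides.

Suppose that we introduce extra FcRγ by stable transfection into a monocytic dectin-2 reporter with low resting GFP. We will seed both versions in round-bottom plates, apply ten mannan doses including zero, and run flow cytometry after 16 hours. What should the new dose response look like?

The zero point is defined only by what we withhold. If the surroundings hold an equivalent, the curve starts high and the addition gets too little credit. Mammalian high-mannose glycans are as routine here as nitrate in plant feed, and dectin-2 binds them. With signaling amplified, expect bright untreated wells that could be mistaken for spontaneous activity.

That brightness most likely comes from recognizing the culture's glycans. Since they cannot be left out, block them with 25 mM mannose for 48 hours, against 25 mM galactose and ordinary medium. After a 16-hour mock stimulation, only the mannose group should be dimmer.

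Expect stronger responses and a lower EC50 too, but possibly only about half the information about dose. That loss is known from one line and does not follow from the analogies. Estimate channel capacity from roughly 100,000 cells of each version before adopting the new one.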